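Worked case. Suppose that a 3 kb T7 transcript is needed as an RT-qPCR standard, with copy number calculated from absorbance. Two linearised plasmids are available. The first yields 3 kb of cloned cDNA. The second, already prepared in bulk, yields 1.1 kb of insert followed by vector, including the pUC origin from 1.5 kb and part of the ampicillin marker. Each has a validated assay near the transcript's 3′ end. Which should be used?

The designs differ in whether the enzyme copies a working part of the vector. Such parts were selected for their own jobs, with no requirement that a foreign polymerase pass through them freely.

In the second plasmid, the obstacle is the origin. T7 polymerase can terminate there on about half of its passes, probably at a terminator-like sequence, though the rate may vary with direction and conditions. The truncated molecules would absorb ultraviolet light but lack the assay's target. The standard would thus hold fewer amplifiable copies than its label claimed, and every unknown measured against it would be overestimated.

Choose the first plasmid, because a standard of one length should end before the origin. Confirm on the map that there is a single T7 promoter and that the cut precedes the origin's near edge. Since cDNA can also contain stops, inspect a DNase-treated pilot on a denaturing gel, and assign copy numbers only if it runs as one 3 kb band.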